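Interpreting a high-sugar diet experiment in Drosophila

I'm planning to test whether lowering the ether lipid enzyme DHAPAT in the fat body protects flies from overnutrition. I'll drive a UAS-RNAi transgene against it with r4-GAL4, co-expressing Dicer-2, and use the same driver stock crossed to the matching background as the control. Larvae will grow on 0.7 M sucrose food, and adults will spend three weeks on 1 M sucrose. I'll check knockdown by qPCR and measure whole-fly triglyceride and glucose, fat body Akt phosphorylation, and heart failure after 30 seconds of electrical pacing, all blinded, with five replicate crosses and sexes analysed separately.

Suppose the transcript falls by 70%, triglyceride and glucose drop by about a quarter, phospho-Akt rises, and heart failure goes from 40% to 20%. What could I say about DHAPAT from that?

Let's go through what each ingredient does besides its job. GAL4 and Dicer-2 can burden the fat body, but both come with the driver stock, so both groups carry them. Sucrose also dehydrates flies and slows development, while anaesthesia and pacing stress the heart, but those exposures are shared too.

The hairpin and its insertion are what differ. Dicer-2 enhances unintended silencing as well as intended silencing, and qPCR for DHAPAT cannot reveal that. To mislead us, an off-target or insertion effect would have to lower fat and glucose, raise insulin signalling and protect the heart together. One hit on a metabolic regulator could do so, but nonspecific fat body damage would more likely worsen sugar tolerance. With a matched background, DHAPAT is the likelier cause.

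The transgene probably also carries an eye colour marker, and eye pigment can absorb in colorimetric assays of whole flies. Extra pigment would tend to raise the readings, however, and sample blanks remove it. It could not explain the Akt or pacing results.

Finally, r4-GAL4 is active in larvae, so we may be changing how the animal develops. That limits what we can say about timing, although protection would still be real.

We could say that fat body-directed DHAPAT knockdown, lowering the transcript by 70%, improves metabolic measures and halves pacing-induced heart failure on high sugar, supporting a role for DHAPAT in the harm seen on this diet. A second, non-overlapping hairpin would secure the attribution. We would need lipid measurements to credit ether lipids, and a normal-food comparison to call the benefit specific to overnutrition.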